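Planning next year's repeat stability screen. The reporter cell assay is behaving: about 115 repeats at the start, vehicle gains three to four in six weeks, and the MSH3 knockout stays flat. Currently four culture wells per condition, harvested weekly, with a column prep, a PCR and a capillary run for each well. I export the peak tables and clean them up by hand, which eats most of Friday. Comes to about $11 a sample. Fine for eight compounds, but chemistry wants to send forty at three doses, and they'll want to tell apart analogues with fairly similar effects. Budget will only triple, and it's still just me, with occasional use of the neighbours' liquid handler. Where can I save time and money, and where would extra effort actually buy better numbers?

Save on timepoints, column preps and hand editing, and keep your four culture wells. Most of the information about a steady slope comes from its ends, so I'd sample the starting pool thoroughly, then each well at weeks three and six. With controls, that's about 1,100 samples. Reanalyse your existing screen using only those weeks to see what precision you'd lose.

Grow in 96-well plates and replace columns with a proteinase K lysate, first checking that two dozen paired preps give the same repeat distributions. Use 10 µl PCRs with at least a few thousand cells' worth of template, since low input adds sampling noise. Freeze spare cells at each split, and batch PCR setup on the neighbours' handler. Aim for $4 to $5 a sample, though capillary fees will decide that. If they dominate, pool two differently labelled products per run, keeping each well's dye constant.

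Script the peak cleanup to calculate a height-weighted mean repeat change with a fixed window and threshold, flagging weak, saturated or badly sized traces. Check it against your hand-cleaned tables, then inspect only the flags.

Spend the extra effort on culture consistency and the endpoint. Randomise positions, put vehicle and a reference compound on every plate, keep the knockout in each batch, and record growth, because toxicity can masquerade as stabilisation. Duplicate the endpoint PCRs only if repeat PCRs vary nearly as much as separate wells.

Close analogues will need a second round. If the SD between wells is 0.3 repeats, four wells resolve about 0.7 repeats, or 20% of your window. Retest the best six to eight with more doses and eight wells across two independent starts, for ten to twelve weeks to widen the gaps. Reserve a quarter of the budget for this. If money or passaging gets tight, run week six alone or split the screen into two batches.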